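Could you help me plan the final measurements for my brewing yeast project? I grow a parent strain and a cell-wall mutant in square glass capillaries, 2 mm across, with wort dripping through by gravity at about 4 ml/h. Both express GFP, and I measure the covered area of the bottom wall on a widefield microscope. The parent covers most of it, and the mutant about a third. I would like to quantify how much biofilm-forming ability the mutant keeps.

Taking that coverage at face value could credit the mutant with biofilm it never made. Yeast settle readily, and your trickle can leave them lying there unattached.

Using spare parent capillaries, raise the reservoir stepwise until loose cells clear and coverage steadies while the film stays intact. Flush all capillaries with wort at growth temperature, matching the measured ml/h and duration. Image the same fields before and after, then add propidium iodide to identify damaged cells. Compare strains by retained, viable coverage, and describe whatever washed out as loosely associated cells.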